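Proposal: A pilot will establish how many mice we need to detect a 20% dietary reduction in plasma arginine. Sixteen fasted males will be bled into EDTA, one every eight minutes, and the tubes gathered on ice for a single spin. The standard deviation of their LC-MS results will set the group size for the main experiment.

Review: These samples will wait unequal times while still biologically active. Chilling only slows such material, so each tube drifts from its starting state by a different amount. Cattle neutrophils likewise keep dying in refrigerated blood.

Here the first tube waits two hours and the last hardly at all. Arginase probably turns arginine into ornithine meanwhile, lowering the mean and adding handling scatter. Your calculation could therefore demand far too many mice.

Mouse blood iced that long can yield arginine below 20 µM and ornithine above 150 µM, however clean the draw. Please put a centrifuge beside the collection station, spin each tube immediately, and quick-freeze the plasma for storage at −80°C. Have it deproteinized promptly on thawing, and calculate the group size from those values.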